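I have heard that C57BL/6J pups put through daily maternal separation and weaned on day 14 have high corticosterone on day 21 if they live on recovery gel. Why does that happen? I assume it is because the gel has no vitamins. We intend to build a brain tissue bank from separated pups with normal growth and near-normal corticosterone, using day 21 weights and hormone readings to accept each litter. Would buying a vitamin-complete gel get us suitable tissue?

Start from what goes into a day 21 reading. Each pup has experienced separation, early weaning and a week on a particular food. Its difference from a dam-reared control reflects all three.

Now hold the first two fixed. With recovery gel alone, weight is lower and corticosterone is higher. With moistened complete chow, both are near control values. It follows that the rise depends on diet, and that the food belongs in the definition of the treatment.

It does not follow that vitamins are responsible. The gel lacks them and is low in protein and fat, so deficiency is possible, but the pups may simply take in too few calories. In that case a vitamin-complete gel could still fill your bank with tissue from underweight, high-corticosterone animals.

You can reach your goal without settling the cause, because chow already gives the condition you need. Record product, formulation, amount, feeding window and chow access with every specimen, and keep them constant across litters. Skip the fortified gel and wean the donor pups onto moistened complete chow, such as PicoLab 5058.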